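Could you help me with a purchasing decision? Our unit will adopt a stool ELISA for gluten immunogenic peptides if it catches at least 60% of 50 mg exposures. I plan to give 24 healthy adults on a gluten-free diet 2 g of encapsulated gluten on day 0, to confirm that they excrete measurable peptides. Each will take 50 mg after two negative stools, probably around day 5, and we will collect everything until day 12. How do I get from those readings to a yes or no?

Your decision depends on which positives belong to the 50 mg capsule, and this schedule could flatter the kit. After 2 g, stool peptides often come and go. A minority of people are positive at about a week, occasionally after several negative days, and at concentrations like those from a fresh 50 mg dose. Two negative stools therefore do not prove washout.

1. Reverse the order if you can. After a verified gluten-free run-in, give 50 mg, finish collecting for it, and only then give 2 g.

2. Supply the meals and test urine to help flag lapses. Homogenise each stool and assay at least two aliquots, expecting some intermittent results anyway.

3. Time every positive from each capsule already taken. Provisionally allow half a day to three days for 50 mg and half a day to eight days for 2 g, though either could run longer.

4. If someone's only positives for the later capsule also lie in the earlier capsule's window, record "indeterminate, possible carryover", whatever negatives came between. With 50 mg on day 5, that covers every positive in its window.

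5. Calculate two rates among everyone dosed. The upper is (detected + indeterminate) / total, and the lower is detected / total.

6. If 2 g must come first, try a two-week gap and extend collection to match. No gap is established as sufficient, so withhold the 50 mg from some volunteers and test all their stools through its planned window, confirming positives on a fresh aliquot. A few people can miss an occasional rebound. If they do give positives, review their diet and lengthen the gap.

Adopt the kit if the lower rate reaches 60%, and reject it if even the upper rate falls short. If the two straddle 60%, hold the order and repeat the 50 mg dose alone after a long, verified gluten-free period.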